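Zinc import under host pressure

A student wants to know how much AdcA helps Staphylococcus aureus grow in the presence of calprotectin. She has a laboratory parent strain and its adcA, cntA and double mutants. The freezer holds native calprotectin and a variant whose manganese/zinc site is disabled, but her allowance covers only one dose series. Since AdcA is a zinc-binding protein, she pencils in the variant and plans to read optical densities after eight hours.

She should spend her allowance on native protein. The variant still binds zinc, but it leaves manganese and ferrous iron free. These metals appear to hinder zinc uptake through staphylopine and Cnt, making cells lean on AdcA. An adcA mutant can therefore lag with the variant yet match its parent with native calprotectin, which binds twice as much zinc.

A suitable medium is 38% tryptic soy broth in buffer, with about 2 mM calcium and 1 µM each of added manganese and zinc. Excess manganese could recreate the problem. Doses should run from no inhibition to strong inhibition of the parent.

After subtracting blanks, calculate each strain's R as optical density with protein divided by optical density without. Report 1 − R(mutant)/R(parent) at each dose. If this stays near zero, examine the other mutants. A double mutant that grows worse than either single mutant reveals overlapping functions.

Evidence for the variant effect is narrow, and its mechanism is inferred. Learning its size in her strain would require running both proteins together.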